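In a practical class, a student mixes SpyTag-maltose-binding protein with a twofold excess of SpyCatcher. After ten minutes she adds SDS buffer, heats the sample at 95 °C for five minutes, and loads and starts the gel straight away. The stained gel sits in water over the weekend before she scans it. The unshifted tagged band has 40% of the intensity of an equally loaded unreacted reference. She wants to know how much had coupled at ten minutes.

Question 1. When can such a gel overstate coupling?

Answer. It can when boiled samples are stored with both unreacted partners present. Limited evidence suggests that coupling continues in the tube, possibly because SpyCatcher refolds.

Question 2. Does her weekend delay create that risk?

Answer. No. She ran the gel immediately, so the partners were already in separate bands before the wait.

Question 3. What should she report?

Answer. She should use the usual formula, 1 − U/U0, where U/U0 is the unshifted band's intensity relative to the reference. This gives 1 − 0.40, or 60% coupled.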